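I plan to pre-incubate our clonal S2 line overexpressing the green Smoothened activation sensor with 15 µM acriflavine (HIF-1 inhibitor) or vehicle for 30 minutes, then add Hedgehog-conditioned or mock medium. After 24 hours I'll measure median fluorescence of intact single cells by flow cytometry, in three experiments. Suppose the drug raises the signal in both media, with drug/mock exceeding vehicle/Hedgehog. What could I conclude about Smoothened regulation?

From the moment acriflavine is added, an S2 cell is bathed in a membrane-permeant, cationic acridine dye. During the 30-minute pre-incubation, the dye enters, binds DNA and RNA, and collects in acidic compartments. Over the next 24 hours the cell remains loaded, and a brief wash before cytometry will not remove much of the bound material. At the laser, acriflavine absorbs blue light, including at 488 nm, and emits green light that overlaps the sensor's channel. An intact single cell passes the gates whether its brightness comes from sensor or drug.

This contribution only needs to rival the sensor's Hedgehog response to produce the stated result. At 15 µM, a concentration in the range used for fluorescent staining, it could easily exceed that response. It would also appear in both media and recur in all three experiments.

A day of exposure to an intercalator may additionally disturb transcription, growth and cell size, and an overexpressed sensor may respond differently from native Smoothened. Either could complicate a real change in sensor signal, but neither is needed to explain the pattern. Whether the sensor represents the native protein matters only once the light is shown to come from the sensor.

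Nothing can therefore be concluded about Smoothened regulation, or a role for HIF-1, from this result. The likeliest reading is that acriflavine has stained the cells, although a real effect could be hidden underneath. The deciding control is parental S2 cells without the sensor, given the same treatment and measured at the same settings, which should show a similar rise. Subtracting a large dye background would be unreliable, so the biological question is better tested by knocking down sima, the fly HIF-1α, and by measuring endogenous Smoothened phosphorylation or accumulation on an immunoblot.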